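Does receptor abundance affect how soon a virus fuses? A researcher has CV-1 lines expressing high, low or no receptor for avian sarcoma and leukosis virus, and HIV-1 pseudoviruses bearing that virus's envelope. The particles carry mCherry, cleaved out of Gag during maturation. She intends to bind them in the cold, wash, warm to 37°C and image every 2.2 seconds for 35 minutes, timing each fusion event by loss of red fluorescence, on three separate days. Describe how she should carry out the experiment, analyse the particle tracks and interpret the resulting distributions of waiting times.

Abrupt red loss marks fusion, so earlier losses mean faster entry. She should image all three lines each day, time events from warming, exclude tracks that detach or leave focus, and use receptor-free cells to establish background. She should then compare fused fractions and cumulative waiting-time curves, treating days as replicates.

If mCherry were trapped inside capsids, its loss would instead time uncoating. However, the capsid encloses only a minority of the virion's volume, so most mCherry escapes through the pore, and the main drop marks fusion. The straightforward reading holds: shorter waits on high-receptor cells mean that receptor abundance speeds the overall sequence of priming, uptake and acid-triggered fusion.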